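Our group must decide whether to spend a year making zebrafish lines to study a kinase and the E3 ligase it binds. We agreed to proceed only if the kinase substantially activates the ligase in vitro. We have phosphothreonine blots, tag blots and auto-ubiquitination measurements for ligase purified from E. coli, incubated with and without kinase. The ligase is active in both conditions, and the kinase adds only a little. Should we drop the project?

The decision depends on what that small increase measures. Suppose a fraction f of ligase carries an activating phosphate, with specific activity p when modified and u otherwise. Activity is then A = u + f(p − u).

Adding kinase gives a gain of (f₁ − f₀)(p − u), where f₀ and f₁ are the starting and final fractions. Even with an efficient kinase, a small gain can mean either that p is near u or that f₀ was already high. Bacterial Ser/Thr kinases can apparently raise f₀, though how often is unknown. If f₀ is one half, even an absolute requirement yields at most a doubling.

You must therefore push f₀ toward zero. Apply lambda phosphatase with 1 mM MnCl₂ for two hours at 30°C, titrating until phospho-signal divided by tag signal levels off. Repurify, then rephosphorylate a portion. Assay equal amounts of original, stripped and rephosphorylated ligase, with mock and kinase-dead controls.

Substantial loss and rescue of signal and activity justify testing regulation in fish. Unchanged activity after verified stripping supports stopping.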